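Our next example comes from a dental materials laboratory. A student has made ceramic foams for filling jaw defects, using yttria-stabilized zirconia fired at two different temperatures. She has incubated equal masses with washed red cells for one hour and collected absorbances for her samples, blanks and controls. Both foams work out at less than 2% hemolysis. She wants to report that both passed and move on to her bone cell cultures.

A hasty verdict here would be that she stopped too soon, simply because her samples are porous bone ceramics. That would confuse what a scaffold looks like with what it does in water. Stopping early misleads when a material dissolves or exchanges ions, as akermanite does. The medium then keeps changing, and scaffolds that seem alike after an hour can differ widely after 24. For those, you measure at both times and age the controls alongside the samples.

But her foams are zirconia. At either firing temperature, it does practically nothing to buffered saline over a day. The process behind that delayed damage is missing, so we review her work as an ordinary short assay.

First, we look at the loading. Each foam should have triplicate tubes with the same mass, volume and cell concentration. Second, we look at the references. Cells in saline define background lysis, cells in water define complete lysis, and foam in buffer without cells supplies the blank. Third, all of these should have spent the same hour at 37 °C. Fourth, the cells are pelleted and the supernatant is centrifuged once more, because even inert grit scatters light.

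Fifth, we take each reading at 541 nanometers, remove the reading at 700, and remove the appropriate blank. Sixth, we subtract the saline value from the sample value, divide by the difference between water and saline, and multiply by one hundred. Finally, we compare the answer with the customary limits, which put non-hemolytic materials below two percent and hemolytic ones above five.

Those limits were intended for short tests like hers, and both foams meet the lower one. She should report them as non-hemolytic in a one-hour assay and start her cultures.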